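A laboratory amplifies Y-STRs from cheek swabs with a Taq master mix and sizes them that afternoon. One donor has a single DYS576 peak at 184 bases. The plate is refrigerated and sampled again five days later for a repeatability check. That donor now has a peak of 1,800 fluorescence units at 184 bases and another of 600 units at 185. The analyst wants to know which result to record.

Most people would first reheat the sample in fresh formamide, suspecting secondary structure. That cannot remove a covalently added base, and following the product's history shows how one arises.

Copying yields a fragment of length N−1. Taq adds an untemplated A, giving the normal allele, N. Refrigeration leaves both enzyme and magnesium available, so a slower second addition can give N+1. More Taq, longer final extension and adenylation-promoting primer tails can favor both additions.

Every molecule entering N+1 leaves N, so the summed heights represent the original pool. The converted fraction is therefore

f = H(N+1)/[H(N) + H(N+1)].

Here f = 600/2,400 = 0.25. As f approaches one, the doublet becomes a single, wrongly sized peak. The analyst should thus record the fresh result.

Since conversion needs working enzyme, prevention means stopping it directly after cycling with freezing at −20°C, three volumes of formamide, or about 3 mM EDTA. This mechanism is inferred, and rates depend on the assay, so split a new reaction and check that f climbs only in the untreated half.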